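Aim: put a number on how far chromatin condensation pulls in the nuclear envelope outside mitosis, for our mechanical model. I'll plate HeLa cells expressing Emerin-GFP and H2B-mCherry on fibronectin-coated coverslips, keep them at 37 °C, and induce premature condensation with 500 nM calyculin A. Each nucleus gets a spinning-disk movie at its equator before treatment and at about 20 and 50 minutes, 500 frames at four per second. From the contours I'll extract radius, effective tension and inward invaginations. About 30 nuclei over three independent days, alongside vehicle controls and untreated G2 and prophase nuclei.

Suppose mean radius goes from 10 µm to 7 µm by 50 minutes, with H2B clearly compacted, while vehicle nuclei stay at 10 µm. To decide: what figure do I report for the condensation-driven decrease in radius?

Let's draw the nucleus from the side. Equatorial contour analysis comes from nearly spherical vesicles, where one radius tells us the size. A HeLa nucleus spread on fibronectin is flattened, so its radius tracks size only if its shape stays the same.

Now we add calyculin A. Inhibiting PP1 and PP2A condenses chromatin, but it also drives myosin phosphorylation, and at 500 nM we should expect contraction, rounding and loss of adhesion well within 50 minutes. How much could rounding contribute? If we start with an ellipsoid of radius 10 µm and a plausible height of roughly 7 µm, the sphere of equal volume has a radius equal to the cube root of 10 × 10 × 3.5, or about 7 µm. We can get the whole change without losing any volume. Vehicle cells stay spread, so they cannot correct for this, and compact H2B doesn't tell us what moved the envelope.

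We also have possible phosphorylation of lamins and chromatin tethers, which could change the envelope's mechanics directly. That is probably secondary for radius, but it complicates attributing tension changes and invaginations to chromatin.

We therefore have no condensation-driven figure yet. We can report a 3 µm, or 30%, fall in equatorial radius after calyculin, probably mostly from rounding, but it should not enter the model as chromatin pull. We need z-stacks for height, volume and surface area, ideally adding calyculin to already rounded cells with contractility suppressed. Following untreated nuclei from G2 into prophase in three dimensions would give us the most relevant estimate.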